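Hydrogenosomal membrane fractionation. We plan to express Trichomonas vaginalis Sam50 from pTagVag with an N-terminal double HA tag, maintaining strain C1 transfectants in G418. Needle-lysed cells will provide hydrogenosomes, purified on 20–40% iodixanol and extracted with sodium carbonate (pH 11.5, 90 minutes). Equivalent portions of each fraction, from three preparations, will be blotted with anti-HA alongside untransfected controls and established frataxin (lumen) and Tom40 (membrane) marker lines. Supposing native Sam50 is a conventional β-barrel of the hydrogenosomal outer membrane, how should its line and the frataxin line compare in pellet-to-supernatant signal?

Carbonate at pH 11.5 opens organelles into membrane sheets and releases soluble and most peripheral proteins. A β-barrel, with its hydrogen-bonded wall seated in the bilayer, resists this treatment well, even over 90 minutes. Frataxin has no membrane anchor and should be released once the hydrogenosomes open.

The blot reports tagged Sam50, however, so the tag could in principle misdirect the protein. To reverse the result, it would have to leave most of the organelle-associated protein uninserted and extractable. This is unlikely because outer membrane barrels have no cleavable N-terminal presequence to mask. Their targeting and insertion depend on features of the barrel, notably the C-terminal β-signal, and a short tag before the soluble POTRA region leaves these intact. Any protein stranded in the cytosol would also be largely removed during purification.

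The two proteins also come from different lines, which may differ in plasmid copy number, expression and organelle yield. These factors cancel in a pellet-to-supernatant ratio taken within each line, provided the bands are unsaturated. Unequal fraction recovery does not cancel, particularly if the supernatant is precipitated before loading. Still, reversing the comparison would require severe loss of the Sam50 supernatant, and strong soluble frataxin signal would argue against a general recovery problem. Incomplete organelle opening would add some frataxin to the pellet, narrowing the contrast without plausibly erasing it.

The Sam50 line should therefore show a much higher pellet-to-supernatant ratio than the frataxin line. Sam50 should lie predominantly in the pellet, resembling Tom40, with a ratio well above one. Frataxin should lie predominantly in the supernatant, with a ratio well below one, and untransfected cells should lack the corresponding bands. This pattern would support membrane integration, although it would not by itself distinguish the outer membrane from the inner.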